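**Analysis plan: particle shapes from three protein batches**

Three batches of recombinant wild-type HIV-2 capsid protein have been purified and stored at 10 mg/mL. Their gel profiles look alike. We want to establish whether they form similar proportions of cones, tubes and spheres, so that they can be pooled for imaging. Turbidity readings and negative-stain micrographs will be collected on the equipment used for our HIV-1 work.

Assemble every batch in 1 M potassium glutamate at pH 7.0, where turbidity should develop within minutes. Reactions will contain 200 µM protein, 50 mM potassium HEPES and 1 mm IP6 (1 millimolar), and will spend one hour at 37 °C.

HIV-1 conditions would make sound batches look defective. Chloride does not support HIV-2 assembly, even at 3 M with IP6, and acidic pH yields mainly spheres.

Since findings across laboratories are mixed, we will first check both salts on one batch. We will then classify at least 50 particles per batch across several grid positions, disregarding small differences.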